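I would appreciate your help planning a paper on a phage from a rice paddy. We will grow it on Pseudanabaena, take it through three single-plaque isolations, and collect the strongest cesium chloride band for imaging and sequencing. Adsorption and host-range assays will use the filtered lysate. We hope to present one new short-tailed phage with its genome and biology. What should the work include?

First establish how many genomes are in the lysate you assay, because your strongest band speaks only for itself. Purify particles representing that whole lysate, treat them with nuclease and sequence their DNA. Assemble all clean reads de novo and examine every viral contig, counting complete genomes that have their own terminase and structural genes. Then map the reads back. A rare member may show only as unmapped reads, and close relatives as consistently mixed bases.

Your isolations and images cannot replace this. One stock on Pseudanabaena is known to retain two dissimilar genomes despite such purification and uniform particles, although other isolates on that host yield one each.

Should several appear, design primers for each large terminase gene and test single-plaque lysates and uninfected host. A signal from the host suggests a prophage or contaminated culture. Try regrowing and resequencing any plaque with just one marker, without counting on separation.

If one genome cleanly accounts for the viral reads, describe one phage. If several persist, report them as co-occurring, with adsorption and host range assigned to the stock.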